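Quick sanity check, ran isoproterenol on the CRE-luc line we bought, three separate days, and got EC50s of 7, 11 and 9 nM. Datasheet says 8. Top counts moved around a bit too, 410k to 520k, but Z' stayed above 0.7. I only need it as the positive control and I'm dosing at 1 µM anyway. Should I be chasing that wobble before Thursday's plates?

No, go ahead with Thursday's plates. EC50s of 7, 11 and 9 nM against a datasheet value of 8 are excellent agreement, as twofold variation between days is routine. Top counts move with cell number and reagent temperature, and a Z' above 0.7 says your window is comfortable. At 1 µM you're about 100-fold above the EC50, so those shifts won't affect your control.

Just keep up the usual habits:

- Dilute the isoproterenol fresh and protect it from light, because it oxidises in medium.
- Put vehicle and positive controls on every plate and normalise to them.
- Let plates and detection reagent reach room temperature before reading.

If Z' falls below 0.5 or fold induction declines over successive passages, try fresh agonist and then an earlier vial of cells.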